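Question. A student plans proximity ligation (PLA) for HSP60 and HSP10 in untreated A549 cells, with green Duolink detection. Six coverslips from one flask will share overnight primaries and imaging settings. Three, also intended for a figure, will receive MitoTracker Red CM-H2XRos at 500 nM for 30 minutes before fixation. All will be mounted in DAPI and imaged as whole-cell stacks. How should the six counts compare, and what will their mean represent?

Model answer. The coverslips are being treated as replicates although half undergo an additional labelling step. Samples are interchangeable only if the differences in their preparation leave the measurement alone. A label meant merely to make a structure visible is still a chemical exposure, and pooling exposed with unexposed samples mixes any effect into the average.

The three figure coverslips are the exposed group, and they are likely to give fewer spots. The mean would then understate the dye-free count, while the spread would be mistaken for poor reproducibility. Using that mean as a baseline could also make a later unstained sample appear increased.

The downward direction comes from limited practical experience, and cannot be deduced: this MitoTracker loading can reduce detected PLA spots. Its cause and size are unknown, so no numerical prediction is justified. The student should count only the three unstained coverslips, adding unstained primary-omission controls to set a common threshold, and divide total spots in the maximum projections by nuclei. The three stained coverslips should go through PLA alongside them, but be used only to show mitochondrial localization in single planes and to measure mitochondrial volume per cell.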